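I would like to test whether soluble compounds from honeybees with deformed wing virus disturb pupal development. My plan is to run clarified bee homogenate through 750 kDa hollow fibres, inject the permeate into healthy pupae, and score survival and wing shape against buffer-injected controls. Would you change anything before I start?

Rule out infection first. About 5% of OsHV-1 genomes in oyster homogenate cross 750 kDa fibres, perhaps through oversized pores. That is tolerable for concentrating virus, but the permeate kills injected susceptible oysters. Adding a 500 kDa stage afterwards stops those deaths, so try that, although your smaller virus may need something tighter.

Filter 10 ml undiluted, restore the volumes, and compare feed, retentate and permeate by RT-qPCR. Inject pupae with permeate, feed or buffer, follow survival, and assay survivors for virus. Proceed only with permeate that fails to infect.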